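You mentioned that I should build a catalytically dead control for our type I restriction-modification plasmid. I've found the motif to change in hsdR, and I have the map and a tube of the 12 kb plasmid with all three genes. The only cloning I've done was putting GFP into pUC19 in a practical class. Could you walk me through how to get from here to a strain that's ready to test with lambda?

I'd rebuild the plasmid from three roughly 4 kb PCR pieces by HiFi assembly, which is more forgiving than amplifying all 12 kb.

- Design three primer pairs giving 25 to 30 bp overlaps, with your mutation in both primers at one junction.
- Amplify with Q5 from 1 ng of plasmid, using 25 cycles and two-minute extensions. Check for single bands.
- Add 1 µL of DpnI per reaction for an hour at 37°C to destroy the parent, then column-purify.
- Assemble 0.05 pmol of each at 50°C for an hour. Transform 2 µL into NEB 10-beta and plate on your antibiotic.
- Miniprep four colonies and get whole-plasmid sequences, since a stray hsdM or hsdS mutation would also abolish protection.
- Transform a correct clone into your test strain, restreak and freeze in 20% glycerol. The host should be lambda-sensitive and ideally lack the whole hsd locus, since native HsdR can complement related systems.

Make matching wild-type and empty-vector strains. Lambda should plate about equally on the mutant and empty vector, and much worse on wild type. Grow your lambda stock on a host without your system, because the mutant still methylates, and phage grown on it will escape restriction.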